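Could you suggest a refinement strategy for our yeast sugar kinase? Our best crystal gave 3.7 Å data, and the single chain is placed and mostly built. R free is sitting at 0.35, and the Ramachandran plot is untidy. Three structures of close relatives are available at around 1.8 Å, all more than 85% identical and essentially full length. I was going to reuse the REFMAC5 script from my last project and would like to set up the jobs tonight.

First put MAKE HYDROGEN NO in that script. Riding hydrogens look free because they add no parameters, yet beyond 3 Å they typically cost about half a point of R free in REFMAC5. Nobody has established why, and versions may differ, so run a matched pair if you want them for clashes. Restore automatic weighting too, as a low fixed weight is usually worse.

Next, make ProSMART restraints from your relatives. Run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, with jelly-body off. Then remove those restraints and refine the output for 20 jelly-body cycles at sigma 0.01. Borrowing the geometry and then releasing it tends to beat applying both together.

Try the nearest relatives, the most structurally different, and all three. Choose the lowest R free + c × (best MolProbity percentile − the run's percentile), with c the R free range over the percentile range, or zero if the percentiles match. Hope for a drop of two or three points, then recheck the Ramachandran plot and difference maps.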